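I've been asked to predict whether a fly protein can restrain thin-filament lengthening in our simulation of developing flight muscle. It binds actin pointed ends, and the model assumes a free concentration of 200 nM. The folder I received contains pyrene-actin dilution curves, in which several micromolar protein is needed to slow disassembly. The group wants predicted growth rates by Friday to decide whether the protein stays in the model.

Plugging in that micromolar midpoint would predict almost no effect, but it describes subunit loss. Blocking addition can take a hundredfold less protein, which would make 200 nM ample. With evidence from a single family in vitro, I can't simply rescale.

I'll titrate from low nanomolar to micromolar on barbed-end-capped seeds, add 2 µM pyrene-labeled actin, and fit control-normalized initial slopes to r = 1 − A·c/(K + c), where A is maximal inhibition and K is the midpoint. Evaluating that at concentration c = 200 nM gives my provisional relative growth rate.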